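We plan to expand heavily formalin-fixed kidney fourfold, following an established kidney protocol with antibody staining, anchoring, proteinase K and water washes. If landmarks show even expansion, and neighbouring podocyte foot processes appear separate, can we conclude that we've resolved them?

Best answer: Digesting a sample whose label is held by protein can cost signal, so it's fair to ask whether the step is needed. For measuring HaloTag dye in lightly anchored, PFA-fixed brain, it can be a needless risk, since a high-acrylamide, low-acrylate gel reaches twofold after three 1-hour water washes alone. Even there, labs' results conflict, and you would test a section first.

That shortcut relies on soft tissue and modest swelling. You are stretching tough, heavily crosslinked tissue fourfold, and without softening it would resist or tear. These are the conditions that digestion is meant for.

So yes, distinct processes in an evenly expanded sample support your reading. Digest as written, and divide distances by the measured expansion factor.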